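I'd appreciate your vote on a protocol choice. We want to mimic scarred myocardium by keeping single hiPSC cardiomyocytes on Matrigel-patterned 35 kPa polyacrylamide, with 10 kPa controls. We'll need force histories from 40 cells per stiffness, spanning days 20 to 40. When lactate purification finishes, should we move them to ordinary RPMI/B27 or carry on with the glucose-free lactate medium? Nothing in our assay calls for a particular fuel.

Continued lactate is a good candidate, but experience differs from lab to lab, so let a full-length pilot decide. Going back to glucose can buy size and strength on day 20, followed by earlier weakening and dropout. Lactate can maintain force to day 40 in the cells that stay measurable. Metabolic maturation might explain this, or the stronger glucose-fed cells might pull loose.

Divide one differentiation four ways, with both media on both gels. For the lactate arms, use glucose-free RPMI 1640 with glutamine and B27, starting at 4 mM sodium DL-lactate. Record about 100 cells per arm at 1 Hz on day 20, and find them again on days 30 and 40. Compare counts, geometric mean force and change from baseline, and don't call a winner early.

Even lactate cultures can lose about two thirds of measurable cells on soft gels. Provisionally budget 120 starting cells to finish with 40, and possibly more at 35 kPa.

If cells mainly detach, fix adhesion first. Otherwise, take lactate if it preserves force and retention better in this batch and another, and ordinary RPMI/B27 if that ties or wins.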